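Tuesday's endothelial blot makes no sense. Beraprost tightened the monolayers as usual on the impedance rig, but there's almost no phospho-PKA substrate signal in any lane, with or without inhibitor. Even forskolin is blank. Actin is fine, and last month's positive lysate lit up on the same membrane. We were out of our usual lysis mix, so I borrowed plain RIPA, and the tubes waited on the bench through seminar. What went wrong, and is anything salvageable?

Your samples most likely lost their phosphates on the bench. Plain RIPA has no phosphatase inhibitors, and its detergents don't reliably stop those enzymes. The old lysate shows that detection worked, actin argues against wholesale degradation, and the impedance response shows the cells responded. Blank forskolin lanes fit a loss after lysis.

Tuesday's lysates can't be rescued for phosphorylation, since adding inhibitors now won't put the phosphates back. They're probably usable for total proteins, provided each target looks intact, and your impedance data still stand. Any aliquot boiled in sample buffer before seminar is worth running. This blot can't tell you whether your inhibitor worked.

For the repeat, I'd do the following:

- Add fresh protease and phosphatase inhibitors to cold RIPA. Use a cocktail covering serine/threonine phosphatases, or 50 mM sodium fluoride, 10 mM beta-glycerophosphate and 5 mM sodium pyrophosphate. Orthovanadate alone won't protect PKA sites.
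- At your usual time point, put the plate on ice, rinse once with ice-cold PBS and lyse immediately. Stagger treatments so that no well waits.
- Keep lysates on ice for 10 minutes, then spin at about 14,000 g for 10 minutes at 4°C.
- Set aside a little for the protein assay and heat the rest in sample buffer at 95°C for five minutes. This is the safe point to freeze them and leave.

If inhibitors are still out of stock, lyse directly in hot SDS sample buffer, boil and sonicate briefly. That stops phosphatases quickly, though you'll need to load equal volumes from matched wells because reducing agents interfere with a standard BCA assay.

Before repeating everything, try vehicle and 10 µM forskolin for 15 minutes, lysed in hot SDS and run beside Tuesday's forskolin sample. If the signal returns, go ahead. If it stays blank, try fresh forskolin with 100 µM IBMX and probe phospho-VASP Ser157 as a second PKA readout.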